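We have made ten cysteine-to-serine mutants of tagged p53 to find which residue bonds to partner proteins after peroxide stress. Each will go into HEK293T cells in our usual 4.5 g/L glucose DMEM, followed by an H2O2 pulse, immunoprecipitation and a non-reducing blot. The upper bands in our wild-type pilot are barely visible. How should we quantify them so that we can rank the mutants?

You need a clear wild-type signal before you can measure its loss, and your high-glucose medium is probably suppressing it. Grow the cells in 1 g/L glucose DMEM and give the peroxide in that medium too. Changing to buffer only for the pulse does not bring the complexes back. The evidence is limited and the adaptation time unsettled, so first test wild type after one night and after several days, beside your usual cultures, with untreated controls for each. Rank the mutants once wild type gives clear peroxide-induced bands that disappear on reduction.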